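Blocking N-type calcium channels can increase the calcium entering a neuron's dendrite. These channels switch on potassium channels that help end each voltage spike, so the blocked spike lasts longer and admits calcium by other routes.

Likewise, repeatedly dosing Arabidopsis buds with iodide to remove hydrogen peroxide raises the petals' signal for another oxidant, superoxide. The mechanism is unknown, but in both cases a treatment aimed at one process moves a second, and the result can reflect either.

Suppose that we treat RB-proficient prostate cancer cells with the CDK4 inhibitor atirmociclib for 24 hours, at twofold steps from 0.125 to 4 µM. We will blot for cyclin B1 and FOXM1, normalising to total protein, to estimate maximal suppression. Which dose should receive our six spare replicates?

The top dose seems natural, but a second process that opposes the first makes inhibition look weaker. Here CDK4 is the intended target, and the neighbours are other CDKs. Cells that stop in G2/M are rich in both proteins, so replicating 4 µM could give a precise underestimate.

Several such proteins fall at middle doses and partially rebound at a few micromolar, probably because atirmociclib reaches CDK1 or CDK2. Consult its whole CDK profile, and spend the replicates around each protein's trough. Measure DNA content at matching doses and include an RB-deficient line. Report maximal on-target suppression from doses that give G1 arrest and largely spare that line.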